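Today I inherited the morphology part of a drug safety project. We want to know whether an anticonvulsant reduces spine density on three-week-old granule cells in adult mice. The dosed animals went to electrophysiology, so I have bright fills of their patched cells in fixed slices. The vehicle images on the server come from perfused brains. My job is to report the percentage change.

These images could make a harmless drug look damaging. Young granule cells filled in slices can read about 45% below perfused ones, however bright they are, and spine gains in sliced CA1 do not predict their behavior. With no drug effect, I would expect roughly the perfused vehicle mean × 0.56. That factor is too uncertain to serve as a correction, so I will request vehicle cells sliced, filled and fixed identically, matched for age and layer. I will then report 100 × (filled drug mean ÷ filled vehicle mean − 1).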